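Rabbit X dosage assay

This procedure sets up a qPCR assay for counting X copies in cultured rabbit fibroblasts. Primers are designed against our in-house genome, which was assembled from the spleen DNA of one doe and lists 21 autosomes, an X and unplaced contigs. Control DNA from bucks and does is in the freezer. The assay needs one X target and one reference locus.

Assemblies made from males can carry Y sequence under X or autosomal labels, which calls for comparing local read depth between sexes. This genome came from a female, so that search is unnecessary.

1. Choose a unique X target from the annotation, well away from the pseudoautosomal region, where both sexes have two copies.
2. Choose a unique autosomal reference to correct for DNA input.
3. Check primer efficiencies, because Ct comparisons depend on them.
4. Run the controls. Expect normalised Ct one cycle earlier in does, which carry twice the target.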